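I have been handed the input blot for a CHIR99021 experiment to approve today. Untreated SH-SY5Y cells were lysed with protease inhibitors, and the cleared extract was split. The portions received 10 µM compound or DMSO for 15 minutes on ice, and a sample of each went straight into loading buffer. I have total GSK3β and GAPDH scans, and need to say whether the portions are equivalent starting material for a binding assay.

Should I expect the GSK3β bands to match? After a day's treatment of living cells I would not insist, since the protein can decline. Here the compound only met cold extract, after lysis, so there was no cellular response to change its abundance. The usual equality check stands. I will compare both bands across lanes, calculate GSK3β/GAPDH for each, and approve the inputs if they agree within technical variation. If GSK3β is weaker in one, I will look for a handling or transfer fault and rerun it.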